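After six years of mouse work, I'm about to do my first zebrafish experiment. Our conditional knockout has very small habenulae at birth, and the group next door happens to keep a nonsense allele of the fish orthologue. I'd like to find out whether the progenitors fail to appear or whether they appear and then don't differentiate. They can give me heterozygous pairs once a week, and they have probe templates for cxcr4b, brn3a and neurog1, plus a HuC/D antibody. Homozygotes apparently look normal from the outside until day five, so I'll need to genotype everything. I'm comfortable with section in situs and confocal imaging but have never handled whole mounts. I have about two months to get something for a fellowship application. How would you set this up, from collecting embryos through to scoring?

I'd run cxcr4b in situs at 36 and 48 hpf for progenitors, and brn3a plus HuC/D staining at 48 and 72 hpf for neurons. Don't go earlier, since paired cxcr4b patches around 28 hpf are mainly pineal neurons and can persist without habenular progenitors. Skip neurog1 initially, as it's less specific.

Raise embryos at 28.5°C, adding 0.003% PTU by 24 hpf. Fix 60 per stage and marker (about 15 mutants) overnight in 4% paraformaldehyde, then store in methanol. Follow the Thisse whole-mount protocol, spending the first fortnight testing probes, proteinase K times and genotyping on stained spares.

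Stain genotypes together, image dorsally, score each side's area or cell number blind, then genotype. Use a nuclear stain to exclude the pineal, which HuC/D also labels. Repeat with two more clutches.

Little habenular cxcr4b at 36 hpf suggests progenitors fail to appear, while retained cxcr4b with few neurons suggests failed differentiation. Fix day five larvae too, in case of delay or maternal rescue.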